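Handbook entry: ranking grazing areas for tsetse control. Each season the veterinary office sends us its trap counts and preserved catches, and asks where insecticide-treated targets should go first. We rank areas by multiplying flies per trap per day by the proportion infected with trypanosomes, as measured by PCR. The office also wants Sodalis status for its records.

Most people would grind whole flies, but the ranking would then partly reflect what those flies had eaten.

1. Extract only the head plus proboscis. Ingested trypanosome DNA reportedly leaves it within a day, but lingers abdominally for up to eight.
2. Assay that DNA for T. vivax, T. congolense, Sodalis and T. brucei. All are detectable, the last far more frequently than its life cycle suggests.
3. Rank using head positivity, labelled as a proxy because it cannot prove transmissibility.
4. Compare some saved abdomens, because the supporting evidence is thin.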